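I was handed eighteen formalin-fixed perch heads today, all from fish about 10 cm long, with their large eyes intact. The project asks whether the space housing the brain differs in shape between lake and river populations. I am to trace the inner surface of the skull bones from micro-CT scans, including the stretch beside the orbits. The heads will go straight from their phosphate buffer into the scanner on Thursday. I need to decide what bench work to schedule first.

Do the eyes need attention? They would if these heads were going into iodine, because the lenses would absorb enough to harden the beam and throw dark bands across neighbouring tissue. In that case I would first lift out both lenses through small cuts at the edge of the cornea, leaving the eye cups seated. But these heads go from buffer to scanner, and unstained lenses attenuate too little to cause that trouble. Dissection would gain me nothing. I will mount the heads intact, keep them moist and run our ordinary bone scan.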